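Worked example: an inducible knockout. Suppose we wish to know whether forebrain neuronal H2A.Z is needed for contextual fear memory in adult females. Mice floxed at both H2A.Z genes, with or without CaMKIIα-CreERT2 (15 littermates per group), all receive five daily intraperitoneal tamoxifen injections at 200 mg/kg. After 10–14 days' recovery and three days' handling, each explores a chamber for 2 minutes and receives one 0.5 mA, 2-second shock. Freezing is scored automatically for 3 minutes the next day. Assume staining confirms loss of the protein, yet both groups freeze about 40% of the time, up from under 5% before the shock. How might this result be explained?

Let's suppose we wrongly declared H2A.Z dispensable, and ask what our controls would have missed. Staining rules out failed deletion, but both groups received tamoxifen, so we cannot see its own effect. It acts on estrogen receptors, and this high dose can disturb ovarian cycling for weeks.

Could that hide a phenotype? A shared shift in freezing would leave a genotype difference visible. Tamoxifen would have to push both groups to a floor or ceiling, or specifically cancel the process that depends on H2A.Z. We train about two weeks after dosing, when most of the drug has cleared, and 40% freezing leaves ample room in either direction. A specific hormonal interaction remains possible, but nothing here points to it, and treating both groups is the right comparison.

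Could we be missing a small effect? If individual freezing has a standard deviation of roughly 15 percentage points, our groups would reveal a difference of about 15 points, but might miss one of five.

So our likeliest explanation is the direct one: both groups learned, and adult females do not need H2A.Z in these CaMKIIα-positive neurons for 24-hour contextual fear memory under this protocol. We cannot extend that to males, remote memory or other training strengths.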